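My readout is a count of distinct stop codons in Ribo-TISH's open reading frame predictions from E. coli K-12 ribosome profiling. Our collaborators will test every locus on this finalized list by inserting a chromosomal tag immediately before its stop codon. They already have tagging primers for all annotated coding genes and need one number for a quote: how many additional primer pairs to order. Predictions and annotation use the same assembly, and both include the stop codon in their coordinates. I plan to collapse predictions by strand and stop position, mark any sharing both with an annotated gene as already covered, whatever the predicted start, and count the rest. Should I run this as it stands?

The proposed count is useful if one distinct stop codon corresponds to one primer pair. For a tag inserted immediately before the stop, the homology arms are determined by the sequence around that position and by the direction of translation. The start codon does not enter the design, so the unit being counted matches the unit being ordered.

The first possible objection is that Ribo-TISH can predict several starts for one stop, including extensions and truncations of annotated genes. These may be different proteins, but the same insertion tags them all. Distinguishing them could take further experiments, yet it would need no additional tagging primers, so marking them as covered is correct.

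The opposite risk is losing a new open reading frame that overlaps an annotated gene. However, an overlapping prediction in another frame ends at a different position, and an antisense prediction differs in strand, so both are retained. Tagging either might disrupt the overlapping gene, and some predictions may be false, but the list is final and every locus will be tested. Those concerns affect the results without changing the order.

Programmed frameshifting and selenocysteine insertion could produce a predicted stop inside a known gene. Even then, the existing primers target the annotated end, and testing the predicted site requires a new pair. The rule again gives the right answer.

That leaves whether identical stops will actually match. The shared assembly rules out shifts between genome versions, and including the stop codon in both sets removes a three-base discrepancy. Neither settles how the files number their bases. Ribo-TISH reports zero-based, half-open intervals, whereas GFF and GTF annotations are one-based and inclusive. Compared raw, their upper coordinates agree but their lower coordinates differ by one. Since the stop lies at the lower end on the minus strand, those annotated genes would be counted as new. This is a matter of reading the positions correctly and leaves the counting rule intact.

I recommend running the plan as it stands, with both files read into the same coordinate convention. The number of distinct unmatched stops is the number of additional primer pairs to quote.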